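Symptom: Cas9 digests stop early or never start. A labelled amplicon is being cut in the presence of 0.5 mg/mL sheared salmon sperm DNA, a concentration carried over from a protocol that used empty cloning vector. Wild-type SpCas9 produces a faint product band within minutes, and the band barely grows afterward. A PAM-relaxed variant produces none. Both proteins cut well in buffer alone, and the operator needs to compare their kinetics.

These patterns arise because sheared genomic DNA can suppress Cas9 much more than an equal mass of plasmid. Wild-type mainly loses additional yield, while relaxed variants can drop below detection.

Reduce the competitor before lengthening the incubation. Test each DNA type in its own series, such as 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, and choose a level where both proteins cut measurably. Keep early samples, fit the fraction of total target cleaved, and report plateau height with rate. Scaling to the last lane conceals the lost yield. Record blank lanes as below detection.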